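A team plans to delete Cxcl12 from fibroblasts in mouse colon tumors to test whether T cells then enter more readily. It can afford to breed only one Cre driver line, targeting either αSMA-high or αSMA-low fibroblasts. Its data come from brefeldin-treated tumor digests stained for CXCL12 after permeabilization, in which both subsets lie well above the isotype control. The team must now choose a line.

Question 1. Should the team simply target the brighter subset?

No. Deletion removes CXCL12 only at its site of synthesis, whereas this stain also detects CXCL12 held on cell surfaces. Brefeldin A does not strip that protein away, and the isotype cannot flag it because the antibody is binding its true target. Captured protein can make up more than half of a subset's brightness. Targeting such cells could leave the supply intact and wrongly suggest that CXCL12 has no effect on T cells.

Question 2. What should be measured before breeding begins?

The essential additions are a surface-only stain and transcript data for each subset. The team should expose cells to brefeldin A for about four hours, including digestion, and then halve each sample. One half is stained cold and intact, then fixed and permeabilized, giving surface signal S. The other is stained after permeabilization, giving total signal T. Antibody, concentration and instrument settings must match, and each half needs its own background subtracted from its median.

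For each subset in each tumor, T − S estimates internal signal and S/T estimates the surface fraction. Fixation changes staining, so the team should cross-check by covering surface epitopes with unlabeled antibody of the same clone before an internal stain. It should compare subsets on internal signal and then run qPCR on sorted cells, since endocytosis also puts protein inside.

Question 3. How should those measurements decide the choice?

The team should target the subset in which internal protein and transcript both indicate production, after checking whether tumor or endothelial cells are substantial sources too. A high surface fraction with little transcript suggests capture, but neither rules out some synthesis nor reveals the supplier. The subtraction is unvalidated and evidence for subset-specific capture comes from a single tumor model, so the decision should rest on measurements in these colon tumors.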